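A reactive treatment can manufacture molecules that then seem to have been there all along. I've been reading about aryl azides, supposedly idle without copper and an alkyne. At millimolar levels, an azidocoumarin can attach to a reactive protein cysteine, so a dye-only control creates a new protein species. The reagent has more reactions available than its user intends.

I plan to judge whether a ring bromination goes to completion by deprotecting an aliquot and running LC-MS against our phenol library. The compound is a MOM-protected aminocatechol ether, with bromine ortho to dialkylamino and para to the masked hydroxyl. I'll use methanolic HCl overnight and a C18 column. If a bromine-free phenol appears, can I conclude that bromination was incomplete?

My acid, like the azide, is trusted with too narrow a role, and this electron-rich ring is the reactive cysteine. I could blame the bromination for something my analysis made.

On such rings HCl can both remove bromine and replace it with chlorine, probably because protonation makes bromination reversible. I'll match the acid to the halogen: add 4 equivalents of acetyl bromide slowly in dry methanol at −60 °C, stir cold for 30 minutes and about 12 hours at room temperature, then evaporate to the hydrobromide. Since liberated bromine might also brominate leftover arene, I'll confirm my verdict on an untreated aliquot.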